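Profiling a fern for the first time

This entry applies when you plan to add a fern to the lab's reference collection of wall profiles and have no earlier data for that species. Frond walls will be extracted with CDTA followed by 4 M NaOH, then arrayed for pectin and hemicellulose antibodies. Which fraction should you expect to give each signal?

1. Treat the distribution as unknown. CDTA releases pectin readily in most land plants, but spikemoss pectin signals can come mainly from NaOH, and that is a risk for your fern.
2. Pilot every antibody on both fractions, because hemicellulose patterns also vary. Compare unsaturated signals per equal starting mass.
3. Try LM19 beside JIM5 on the alkali fraction. JIM5 binding survives alkali in only some materials, whereas LM19 recognizes unesterified homogalacturonan.
4. Keep each antibody on both fractions until one proves consistently negligible for your species, tissue and protocol.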